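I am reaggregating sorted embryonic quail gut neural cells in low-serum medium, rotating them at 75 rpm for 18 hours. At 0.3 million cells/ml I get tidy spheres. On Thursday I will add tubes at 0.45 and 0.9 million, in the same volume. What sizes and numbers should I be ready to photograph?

Expect similar diameters at 0.3 and 0.45 million, but smaller, far more numerous spheres at 0.9 million. Extra collisions suggest bigger spheres and self-limiting growth suggests unchanged ones, yet both overestimate size in dense suspensions.

With equal incorporation and packing, number scales as density divided by mean cubed diameter. If diameters fell by 15%, tripling density would give 3/0.85³, or about five times as many.

The evidence comes from one laboratory, so pilot your extremes. Set magnification on the densest sample, starting at 20×, and take enough fields to capture 50 spheres in the sparsest.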